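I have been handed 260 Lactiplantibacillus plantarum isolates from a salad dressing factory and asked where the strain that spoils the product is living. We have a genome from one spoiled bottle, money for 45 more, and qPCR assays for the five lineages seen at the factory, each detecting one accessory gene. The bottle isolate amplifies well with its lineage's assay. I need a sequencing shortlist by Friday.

Can I drop whatever fails that assay? No. An accessory gene can be deleted while the rest of the genome barely changes, so the bottle isolate's result does not vouch for its closest relatives. To drop an isolate, I need to show that it belongs elsewhere.

First I'll search any older factory genomes for marker loss. Then I'll run known positives and negatives at matched DNA concentrations and put each cycle threshold cutoff just above the early positive cluster. Later signals won't count, since a false assignment could cost me a match.

Target positives stay. Negatives go through the other four assays, commonest lineage first, and leave only on a clear positive. Whatever remains gets a species check and reserved sequencing slots. The other slots go to positives spread over places and dates, plus a few excluded isolates as a check. If slots run short, I'll sample both candidate groups and report the rest as unresolved. Genome-wide distance to the bottle isolate decides matches.

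The evidence for frequent loss is narrow and comes from Listeria, so I'll look for the marker in the reads of any missed lineage members to learn whether it happens here.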